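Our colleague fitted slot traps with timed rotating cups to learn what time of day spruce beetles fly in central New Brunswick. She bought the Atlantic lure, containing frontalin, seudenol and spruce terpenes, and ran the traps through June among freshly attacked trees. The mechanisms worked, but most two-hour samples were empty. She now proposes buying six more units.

Change the bait before buying hardware. Even an established regional lure can differ from what local beetles produce. MCOL, seudenol and spruce terpenes, with frontalin left out, reflects eastern pheromone production and can raise catches roughly fourfold to tenfold. Support comes from few sites, so she should check it in her slot traps. Randomize the Atlantic lure, the eastern blend and the eastern blend plus frontalin within blocks, keeping terpenes identical. That will show both how much she gains and whether dropping frontalin contributes.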